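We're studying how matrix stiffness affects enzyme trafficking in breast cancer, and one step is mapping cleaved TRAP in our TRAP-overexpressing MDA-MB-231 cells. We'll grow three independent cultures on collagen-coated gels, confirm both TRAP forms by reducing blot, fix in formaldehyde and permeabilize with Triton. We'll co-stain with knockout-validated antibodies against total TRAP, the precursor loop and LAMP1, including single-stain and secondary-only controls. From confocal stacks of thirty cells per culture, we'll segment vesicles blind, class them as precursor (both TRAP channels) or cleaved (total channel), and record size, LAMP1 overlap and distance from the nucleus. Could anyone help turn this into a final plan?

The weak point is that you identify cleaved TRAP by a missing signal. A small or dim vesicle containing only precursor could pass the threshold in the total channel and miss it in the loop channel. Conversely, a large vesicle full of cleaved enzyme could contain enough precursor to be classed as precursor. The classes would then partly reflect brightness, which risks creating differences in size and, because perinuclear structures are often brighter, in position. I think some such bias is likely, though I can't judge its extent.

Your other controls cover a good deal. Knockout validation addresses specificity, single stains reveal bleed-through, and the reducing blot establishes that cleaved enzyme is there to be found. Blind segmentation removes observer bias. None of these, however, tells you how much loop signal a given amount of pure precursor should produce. That amount need not be the same throughout the cell. Would an intact loop still be reachable in a vesicle, where pH and binding partners differ from those earlier in the pathway? I can't tell, and if it is covered there, even abundant precursor would look cleaved. A denaturing blot of whole cells cannot distinguish these possibilities.

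The useful test is whether the pattern survives when cleavage is absent. Add cells that show precursor but no cleaved band on a reducing blot, trying the parental line first, and process them beside your three cultures. Segment blind on total TRAP and measure loop-to-total ratios at matched brightness, excluding vesicles near the detection limit. Collect size, LAMP1 overlap and nuclear distance as planned. Describe loop-poor vesicles as probably enriched in cleaved TRAP only if comparable control vesicles stain well for the loop. Otherwise, report that they could hold cleaved enzyme, masked precursor or both.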